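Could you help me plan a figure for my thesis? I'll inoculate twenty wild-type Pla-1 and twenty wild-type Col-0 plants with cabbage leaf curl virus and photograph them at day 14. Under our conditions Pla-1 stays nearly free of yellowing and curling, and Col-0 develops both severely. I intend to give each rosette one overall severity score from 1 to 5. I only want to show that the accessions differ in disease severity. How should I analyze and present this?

Use the overall score as you intend. A combined scale becomes misleading when one symptom improves and the other persists, as in a transgenic line that stays green but still curls. The remaining symptom then sets the score and hides the improvement. In your comparison, both symptoms are nearly absent in one accession and both are severe in the other, so one number describes each plant fairly.

Grow the accessions under the same conditions, mix their positions in the trays, and inoculate them in the same session. At day 14, score each plant with its label hidden, using 1 for no symptoms, 2 for very mild symptoms, 3 for symptoms established in at least two leaves, 4 for more widespread symptoms and 5 for severe symptoms almost throughout.

The scores are ordered categories, so compare the two groups with a Mann–Whitney test, counting each plant once. Plot all the individual scores with the median for each accession, put a representative photograph beside each group, and report the result as a difference in overall disease severity.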